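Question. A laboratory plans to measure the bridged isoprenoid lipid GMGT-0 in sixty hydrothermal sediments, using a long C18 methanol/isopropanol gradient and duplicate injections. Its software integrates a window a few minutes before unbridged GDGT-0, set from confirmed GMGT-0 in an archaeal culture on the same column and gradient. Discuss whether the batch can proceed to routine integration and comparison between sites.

Model answer. The analysis depends on an expectation formed with other samples. That causes bias if the target belongs to a different class and is credited with the reference's behaviour. In simulations, for instance, a charge correction tuned on small alcohols leaves glucose bonding too weakly to water. Likewise, an early isoprenoid window would miss branched brGMGT-1a, which trails brGDGT-1a as a doublet, by about 0.4 and 0.7 minutes.

Here there is no change of class. Reference and target are both GMGT-0, separated under identical conditions, and only their source differs. The laboratory should keep its early window, integrate with ordinary quality control, normalise to an internal standard, and compare the sites.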